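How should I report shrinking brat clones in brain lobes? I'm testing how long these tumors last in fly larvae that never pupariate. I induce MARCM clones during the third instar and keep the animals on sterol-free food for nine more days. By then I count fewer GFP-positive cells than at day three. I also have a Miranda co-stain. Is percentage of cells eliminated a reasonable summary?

First establish that they are gone. Under similar conditions, late-induced prospero neuroblasts enter a quiescent-like state, often losing GFP while staying Miranda-positive. Whether brat cells do this is uncertain, but you can check.

At both ages, count whole clusters of surplus Miranda-positive cells without viewing GFP. Use uninduced brains of matching age and diet to exclude normal lineages, especially type II lineages, whose intermediate progenitors also express Miranda. Then score the share that is green. Steady totals with a falling share indicate label loss. Falling totals warrant death and differentiation assays.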